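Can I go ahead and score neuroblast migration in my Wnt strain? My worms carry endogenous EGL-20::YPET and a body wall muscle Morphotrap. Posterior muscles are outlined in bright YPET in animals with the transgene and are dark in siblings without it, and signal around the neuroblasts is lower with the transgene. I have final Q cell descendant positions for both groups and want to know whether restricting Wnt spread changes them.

The usual approach is to compare positions with and without the trap, and its flaw is that it takes capture for granted. A nanobody can miss a compatibly tagged ligand, as happens with EGL-17::YPET, making normal migration uninformative and a receptor-based sink worth building.

Your images remove that worry. Wnt collects on muscle only when the trap is present, and less reaches the neuroblasts. Keep Morphotrap, score stage-matched animals blind to genotype, and compare the position distributions as planned, reading any difference as the effect of reduced Wnt spread.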